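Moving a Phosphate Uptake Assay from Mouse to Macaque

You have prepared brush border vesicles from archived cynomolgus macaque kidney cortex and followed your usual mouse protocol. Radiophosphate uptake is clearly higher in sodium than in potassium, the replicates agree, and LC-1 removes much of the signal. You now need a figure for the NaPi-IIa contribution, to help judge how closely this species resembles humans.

The LC-1 result cannot supply that figure. Despite its published target, LC-1 inhibits all three SLC34 transporters: NaPi-IIa, NaPi-IIb and NaPi-IIc. Mice hide this because they have almost no renal NaPi-IIb/c activity. In human vesicles, it inflates the NaPi-IIa share by roughly 20–40 percentage points. Neither species tells you the error in macaques, so measure it with a selective inhibitor alongside LC-1.

1. Obtain the selective NaPi-IIa inhibitor BAY-767. Its selectivity evidence comes from expression systems and may not transfer between species, so test both compounds against the three macaque transporters at working concentration.
2. Titrate both in your vesicles from 1 nM to 100 µM, above which neither dissolves. Look for plateaus.
3. Confirm the linear phase, starting with ten seconds at 25°C and pH 7.4.
4. Divide each preparation among vehicle, BAY-767 and LC-1. Run triplicates in NaCl and KCl solutions, all containing 1% DMSO.
5. Subtract each treatment's KCl uptake from its NaCl uptake to obtain V (vehicle), S (BAY-767) and P (LC-1).
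6. Report NaPi-IIa as 100 × (V − S)/V, NaPi-IIb/c as 100 × (S − P)/V, and non-SLC34 transport as 100 × P/V. Calculate these per animal, keeping ages and sexes separate.
7. Verify that V ≥ S ≥ P within error, and that neither compound alters sodium-independent phosphate uptake or sodium-dependent leucine uptake.

If BAY-767 never reaches a plateau, NaPi-IIa may read low and NaPi-IIb/c high. Cross-inhibition has the opposite effect. Incomplete block by LC-1 enlarges the apparent non-SLC34 share. Even clean curves cannot distinguish NaPi-IIb from NaPi-IIc or identify the remainder as PiT-1 or PiT-2.

If you cannot repeat the assay, report 100 × (V − P)/V and label it total SLC34 activity.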